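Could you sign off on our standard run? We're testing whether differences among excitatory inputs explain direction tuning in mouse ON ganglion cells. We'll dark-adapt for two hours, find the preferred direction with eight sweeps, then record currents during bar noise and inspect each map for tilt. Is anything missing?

You're asking about differences between components while measuring only their sum, and summing washes out what is peculiar to each. In the illusion of owning an extra rubber hand, using a wrong-sided hand lowers ownership but barely alters felt touch, so an averaged rating can miss the change.

Your cell performs that merging on its overlapping inputs, and you could wrongly clear excitation of any role. Simulated inputs with matched kinetics achieve almost the same tuning through size, orientation or surround differences, none of which stands out in the cell's map, even under voltage clamp.

Before running, make input mapping the core of the protocol. Image glutamate release terminal by terminal, use 20 µm bars at several orientations, and compare both spatial profiles and time courses along the preferred axis.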